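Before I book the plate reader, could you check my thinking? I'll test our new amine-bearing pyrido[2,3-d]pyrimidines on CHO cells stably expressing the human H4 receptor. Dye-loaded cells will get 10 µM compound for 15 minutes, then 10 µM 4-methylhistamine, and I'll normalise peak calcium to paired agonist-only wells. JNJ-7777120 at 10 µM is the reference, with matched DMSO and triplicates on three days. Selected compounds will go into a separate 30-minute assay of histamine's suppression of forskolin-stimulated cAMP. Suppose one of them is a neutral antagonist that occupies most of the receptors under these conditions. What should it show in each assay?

A neutral antagonist blocks agonist binding without changing the receptor's own activity, and H4 lowers cAMP through Gi. Could toxicity at 10 µM mimic that block? Exposures of 15 to 30 minutes are too short for growth to matter. Killing would require rapid membrane damage, which is unlikely at this concentration and would lower cAMP production, whereas antagonism restores it.

Your compound should therefore give no calcium response itself and cut the 4-methylhistamine peak well below the agonist-only wells, towards the JNJ-7777120 level. In the cAMP assay, it should reverse histamine's suppression, bringing cAMP back towards the forskolin-only level without overshooting, and leave the forskolin response unchanged when histamine is absent.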